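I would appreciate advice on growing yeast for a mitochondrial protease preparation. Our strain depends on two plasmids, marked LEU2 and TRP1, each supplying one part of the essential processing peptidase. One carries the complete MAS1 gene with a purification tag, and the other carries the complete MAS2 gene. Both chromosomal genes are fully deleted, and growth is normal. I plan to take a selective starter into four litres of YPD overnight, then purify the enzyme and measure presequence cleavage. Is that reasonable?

The usual approach is to expand in rich medium and let viability hold the plasmids, and its flaw is that viability selects only for function. That matters when two plasmids carry overlapping fragments of one essential gene. Recombination can then rebuild the intact gene, make a plasmid dispensable and produce faster cells that hide the defect. Such strains need selection for both markers at every stage.

Your plasmids, however, carry two complete, separate genes whose products naturally form a two-subunit enzyme. There is no divided gene to rebuild, and neither subunit can replace the other. Any growing cell must keep both genes, and your only source of Mas1 is the tagged version. Go ahead with YPD.

Grow the starter from a fresh colony, inoculate the four litres and shake at 30°C. Choose the starting density so that the culture is still in log phase at harvest, allowing the doubling time × log2(target OD/starting OD). Purify the enzyme, confirm both subunits on your routine gel and run the cleavage assay as planned.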